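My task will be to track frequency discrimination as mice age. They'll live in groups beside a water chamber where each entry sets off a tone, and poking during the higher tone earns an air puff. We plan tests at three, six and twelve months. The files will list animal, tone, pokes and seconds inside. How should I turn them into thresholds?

Nothing guarantees that all those rows record the same activity. If only some reflect the process I care about, the others will mute it. Vision researchers meet this when a neuron's combined response conceals the differing shapes of its inputs' receptive fields.

My quickest visits probably won't be drinking attempts. Calling them withheld responses would boost false alarms, cut d′ and inflate thresholds. If darting changes with age, I might even mistake that for changing hearing.

I'll inspect safe-visit durations at each age and place a cutoff after the brief, pokeless peak. Shorter visits go, whichever tone played. Then I'll find where each mouse's d′ crosses 1. Since a hasty exit is sometimes true avoidance, the all-visit thresholds will appear alongside.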